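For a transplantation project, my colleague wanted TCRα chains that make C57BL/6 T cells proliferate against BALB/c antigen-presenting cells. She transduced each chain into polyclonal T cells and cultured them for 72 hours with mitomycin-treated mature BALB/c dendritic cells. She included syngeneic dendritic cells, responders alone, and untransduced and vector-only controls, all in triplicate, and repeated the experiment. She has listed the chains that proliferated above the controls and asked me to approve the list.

Selecting chains by proliferation against one stimulator is routine, and it goes wrong when that stimulator is a tumor and the goal is killing. T cells may lyse tumor cells without measurably expanding, possibly for lack of costimulation. In that setting, one adds splenocytes of the tumor's MHC haplotype, accepts a response to either stimulator, and settles the matter with a killing assay.

Her stimulators, though, are mature dendritic cells, which are professional antigen-presenting cells with ample costimulation. Proliferation against them is also the very property she wants. She is not using it to predict tumor killing, so neither an extra splenocyte arm nor a cytotoxicity test is needed.

Her design is appropriate, and ordinary scoring applies. By ANOVA with Tukey's correction, each listed chain's response to BALB/c cells should significantly exceed its unstimulated and syngeneic backgrounds, as well as the responses of untransduced and vector-only cells to BALB/c. She can proceed with the chains that meet those criteria in both experiments.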